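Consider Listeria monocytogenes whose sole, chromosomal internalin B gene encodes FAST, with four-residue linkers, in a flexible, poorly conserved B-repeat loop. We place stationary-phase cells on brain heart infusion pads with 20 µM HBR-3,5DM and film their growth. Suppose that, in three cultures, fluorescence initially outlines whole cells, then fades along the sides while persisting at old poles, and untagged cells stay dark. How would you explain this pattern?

Your signal reports folded FAST bound to fluorogen. HBR-3,5DM enters cells, so it doesn't prove surface exposure, but cytoplasmic tag would fill the cell instead of outlining it. Without the fusion you would expect darkness, as your untagged cells show, so the outline indicates envelope-associated protein.

Could the insertion misplace internalin B? Anchoring depends on the C-terminal GW domains, which a linked insertion in a flexible B-repeat loop leaves intact. Seriously impaired anchoring, or cleavage separating tag from anchor, should release signal into the medium, and would hardly give a complete outline followed by lasting polar retention. An effect on invasion is possible but wouldn't explain this pattern.

Bleaching could also cause fading, but FAST exchanges its fluorogen with the pad's large reservoir, and poles and sides receive essentially the same light. It would have to act much faster on the sides to produce what you see.

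The likeliest explanation is therefore cell wall growth. Your stationary-phase cells start with internalin B distributed around the envelope. As they elongate, new wall is inserted along the cylinder, diluting and shedding the old material and its associated protein, while the nearly inert old poles retain theirs. Fresh internalin B evidently isn't deposited fast enough to maintain the lateral signal under these conditions. This is passive retention at old poles, with no need for active polar targeting. In your films, lateral fading should track elongation, and newly formed poles should be comparatively dim.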